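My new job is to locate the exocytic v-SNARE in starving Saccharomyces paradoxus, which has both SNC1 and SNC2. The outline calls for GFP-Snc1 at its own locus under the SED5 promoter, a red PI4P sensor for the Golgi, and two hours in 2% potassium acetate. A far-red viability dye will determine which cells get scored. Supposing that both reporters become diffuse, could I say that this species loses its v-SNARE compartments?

People will ask whether the cells are simply dead, but the dye will exclude those.

I'm more concerned that absence would rest on two proxies: half of a gene pair, and a probe held on the membrane by a lipid. Related proteins can go separate ways when nutrients run out, and a lipid-binding probe lets go when its lipid declines. Neither event requires the organelle to vanish.

In S. cerevisiae, with this promoter and medium, GFP-Snc1 loses its foci in over 95% of cells, while GFP-Snc2 stays bright on a remodelled trans-Golgi network (TGN). Golgi PI4P also falls, releasing its sensors. If S. paradoxus is similar, I'd record the loss of compartments that persist, and might even present it as a species difference. That's only a suspicion, though. The split between the paralogs is unexplained, and the evidence comes from one strain background.

Two diffuse channels wouldn't justify the claim, then, and I can't assume that Snc1 reports for Snc2. I'll build GFP-Snc2 as well, with one N-terminal GFP at its own locus under the same promoter. In both strains, I'll swap the sensor for Drs2-3×mCherry, an integral TGN protein. I'll count cells with foci in each channel during growth and in early and late starvation, then measure overlap. If the pattern carries over, Snc2 should persist on a few enlarged Drs2 foci as Snc1 fades, and Snc2 will be my reporter.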